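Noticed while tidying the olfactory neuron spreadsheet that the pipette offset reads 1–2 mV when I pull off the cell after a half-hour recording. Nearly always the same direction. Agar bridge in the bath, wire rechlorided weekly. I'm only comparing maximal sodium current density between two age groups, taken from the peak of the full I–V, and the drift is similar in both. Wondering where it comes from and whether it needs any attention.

A drift of 1–2 mV over half an hour is normal, and it needs no attention for your comparison.

The likely sources, in order, are:

1. The Ag/AgCl electrodes are slowly changing potential, especially the pipette wire, whose coating gets scraped at each pipette change. This happens even with weekly rechloriding.
2. Chloride is gradually exchanging between the agar bridge and the solutions it touches, which tends to shift the offset the same way each time.
3. Membrane debris or cytoplasm in the tip is adding a small potential when you pull off.

The drift slides the I–V along the voltage axis by at most 2 mV. Because you take the maximum from the full curve, which is fairly flat at its peak, the amplitude barely changes. There could be a small effect on availability if you hold on the steep part of the inactivation curve, but it would be similar in both age groups. It would matter more if you were claiming a shift of a few millivolts in half-activation or half-inactivation.

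Keep zeroing just before sealing and noting the final offset, and leave the existing data uncorrected. A reasonable exclusion limit is 5 mV, applied equally to both groups. If you start reaching that, leave an open pipette in the bath for half an hour. If it drifts too, rechloride both electrodes and replace the bridge.

Series resistance is more likely to affect your result, since 1 nA through an uncompensated 10 MΩ gives a 10 mV error, so check in the spreadsheet that it is comparable between ages. Olfactory neuron sodium channels also inactivate at quite negative potentials, so it helps to use a prepulse to around −120 mV and run the I–V at a consistent time after break-in.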